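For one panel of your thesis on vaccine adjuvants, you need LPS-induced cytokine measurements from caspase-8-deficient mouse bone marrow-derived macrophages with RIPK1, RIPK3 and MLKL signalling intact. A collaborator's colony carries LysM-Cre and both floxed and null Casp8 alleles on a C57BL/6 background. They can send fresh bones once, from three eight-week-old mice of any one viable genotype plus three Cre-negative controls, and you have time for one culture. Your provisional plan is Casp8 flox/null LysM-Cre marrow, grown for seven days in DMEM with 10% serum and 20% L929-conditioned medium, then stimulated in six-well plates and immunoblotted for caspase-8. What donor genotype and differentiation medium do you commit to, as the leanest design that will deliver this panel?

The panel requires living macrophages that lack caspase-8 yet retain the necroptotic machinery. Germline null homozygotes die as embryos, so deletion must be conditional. That requirement does not establish which conditional genotype leaves deleted cells alive on day seven. Flox/null needs only one recombination, but does efficient deletion help if it occurs too soon? Early myeloid progenitors depend on caspase-8, so prompt loss could eliminate them and select cells that never delete. Two floxed alleles might postpone complete loss until it is tolerable, or might simply delete less well.

Principles cannot choose between those outcomes, nor supply a growth factor dose. The preference is empirical: deficient macrophages are obtainable from flox/flox marrow in abundant recombinant M-CSF without blocking necroptosis, whereas flox/null marrow in L929 medium is liable to yield none. This is thin evidence, since both variables differ and the cause is unconfirmed. Results also vary across laboratories, so a healthy monolayer is no proof of deletion.

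Use Casp8 flox/flox LysM-Cre donors and Cre-negative flox/flox controls. Differentiate for seven days in DMEM with 10% serum and 100 ng/mL recombinant M-CSF, with no necroptosis inhibitor. This should lower the risk of escaper overgrowth, but confirm loss of caspase-8 by immunoblotting the differentiated cells.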